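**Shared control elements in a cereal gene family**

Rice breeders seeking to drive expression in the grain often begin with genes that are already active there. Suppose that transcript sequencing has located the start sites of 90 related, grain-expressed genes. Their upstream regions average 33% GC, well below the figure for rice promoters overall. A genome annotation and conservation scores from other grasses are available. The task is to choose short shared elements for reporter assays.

Most analysts would first run a motif finder against a background trained on these same regions. Such a model expects AT-rich words to be common, so real AT-rich sites with modest enrichment may never be reported. A generic background can recover them, but it may lose other motifs and admit artifacts. The essential move is to search under both and control for composition afterwards.

1. Discard recent duplicates. Examine 200 upstream bases first, then 500.
2. Train one background on a few kilobases around the start sites and another on all rice promoters. Run MEME identically with each, add a word enumerator such as Weeder, and **keep candidates from every run**.
3. Mask the strongest motif and search again, masking an equal length in controls. This does not replace the second background.
4. Scan with the candidates and known plant binding matrices. Loosen a score threshold only if the peak near the start site grows with few extra distant matches.
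5. Test position. With k proximal sites and m in an equally long adjacent upstream window, calculate the binomial probability of at least k successes in k + m trials at probability 0.5.
6. Test enrichment with 10,000 dinucleotide-preserving shuffles. Divide the observed count by the shuffled mean, and take p as the fraction of shuffles that equal or exceed the observed count.
7. Test whether bases within sites are more conserved than other promoter bases, using a one-sided rank-sum test.

Correct for the number of motifs, and assay those passing all three tests first. Plot positions before discarding the rest, since narrow peaks and GC gradients can defeat window comparisons.

Support for this procedure comes from a single animal gene family, and no background or Markov order is known to be best everywhere. Check that your settings recover established grain elements. Rare or degenerate sites may still escape.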